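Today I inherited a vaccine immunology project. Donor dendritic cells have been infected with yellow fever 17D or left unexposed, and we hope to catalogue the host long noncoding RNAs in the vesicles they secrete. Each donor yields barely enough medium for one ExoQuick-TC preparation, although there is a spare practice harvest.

Vaccine virions will precipitate too, so I need to empty them while sparing the more heat-tolerant vesicles. Warming alone would stop infection without clearing all their RNA. I will put 1 U/mL RNase A into clarified, detergent-free medium first, then give it 60 minutes at 56°C. After 15 minutes at 3,000 × g and 4°C, I will precipitate the supernatant and lyse in strong denaturant. Both groups get this treatment. Success with 17D is not assured, so the practice harvest comes first, with plaque, viral RT-PCR and vesicle RNA checks under our usual containment.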